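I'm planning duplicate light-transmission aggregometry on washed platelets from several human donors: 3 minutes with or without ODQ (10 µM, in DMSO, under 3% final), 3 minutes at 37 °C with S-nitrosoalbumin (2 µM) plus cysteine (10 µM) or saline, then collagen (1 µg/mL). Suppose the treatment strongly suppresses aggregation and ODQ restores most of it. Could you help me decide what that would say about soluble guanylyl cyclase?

I picture a washed platelet during the first three minutes, as ODQ enters and oxidises the haem of its soluble guanylyl cyclase, leaving the enzyme poorly responsive to NO. Over the next three, cysteine accepts nitroso groups from albumin, forming S-nitrosocysteine, which delivers NO. An uninhibited platelet raises cGMP within seconds, activates protein kinase G and restrains calcium release. Nothing is washed away, so that restraint should persist when collagen arrives, while the ODQ-treated platelet remains responsive.

The platelet also sits in DMSO throughout, and concentrations approaching 3% could weaken its response to this modest collagen dose. However, that would reduce aggregation in the ODQ samples, shrinking the rescue. To explain the result, DMSO would have to reverse most of a strong inhibition, the opposite of its expected effect. I'd match DMSO across cuvettes to measure the rescue accurately.

Could ODQ simply make the platelet more excitable? Washed platelets have little basal NO signalling to lose, so I expect little effect, and your ODQ-plus-saline samples will show it.

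I'd conclude that S-nitrosoalbumin plus cysteine inhibits collagen-induced aggregation mainly through soluble guanylyl cyclase under these conditions. The remaining inhibition could reflect incomplete blockade or solvent, so it wouldn't establish a cGMP-independent pathway.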